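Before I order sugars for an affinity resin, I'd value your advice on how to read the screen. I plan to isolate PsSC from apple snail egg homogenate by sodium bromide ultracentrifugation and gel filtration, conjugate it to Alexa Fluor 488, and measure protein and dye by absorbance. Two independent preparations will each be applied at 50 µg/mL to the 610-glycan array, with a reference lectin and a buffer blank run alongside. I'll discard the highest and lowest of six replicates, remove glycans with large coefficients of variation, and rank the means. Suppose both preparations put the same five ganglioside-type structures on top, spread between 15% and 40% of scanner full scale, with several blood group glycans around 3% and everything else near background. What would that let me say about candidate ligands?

Let's follow the protein from egg to spot. The gradient separates it by density, and gel filtration removes bromide and proteins of different size. Losses there mostly cost yield. Labelling then modifies amines and may inactivate some molecules, but those wash off the array, dimming the signal without being likely to create a preference for one coherent glycan family.

At the absorbance step, we should remember that PsSC carries carotenoid, which can absorb near the dye's peak. That could inflate our estimate of labelling, and the pigment might quench some fluorescence. Every spot receives the same conjugate, though, so these effects change the overall scale and leave the order intact. An unlabelled spectrum lets us correct the labelling estimate.

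On the slide, protein either stays in solution, binds and washes off, or remains to be scanned. Could 50 µg/mL distort that split? At 15–40% of full scale, we aren't clipping the detector. The best spots could still be approaching full occupancy, compressing differences among them, but excess protein would narrow their lead over weak ligands, and we still have a roughly five- to thirteenfold gap with almost everything else at background. Too little protein could hide weak or rapidly dissociating ligands, but those are less attractive for a resin anyway.

Finally, trimming and filtering discard erratic spots. We might lose a real binder that printed badly, but that would not explain the same five related structures leading in both preparations.

We can therefore call the five ganglioside-type glycans the best candidate ligands among those tested, with the blood group structures as weaker, secondary candidates. The intensities are not affinity constants and do not identify the natural ligand. For the resin, we should choose an obtainable structure preserving the motif shared by the top five, couple it through the reducing end with a similar spacer, and check capture and elution on a small batch.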